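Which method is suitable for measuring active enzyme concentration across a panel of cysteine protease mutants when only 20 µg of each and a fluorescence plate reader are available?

Use active-site titration with E-64, read out with a fluorogenic substrate. E-64 inactivates papain-family proteases irreversibly and one to one, so the result is independent of each mutant's turnover rate. For a 25 kDa enzyme, 20 µg is 800 pmol, and a duplicate titration takes only about 50 pmol.

- Activate the enzyme in a suitable buffer, typically 50 mM acetate at pH 5.5 with 2 mM fresh DTT, 1 mM EDTA and 0.01% Brij-35.
- Prepare twelve 20 µL mixtures containing nominally 100 nM enzyme and 0 to 200 nM freshly diluted E-64, and incubate for 30 minutes.
- Dilute 50 to 100 times into 20 µM Z-Phe-Arg-AMC or your usual substrate, and measure initial rates at 360 nm excitation and 460 nm emission.
- Plot rate against E-64 concentration in the preincubation. Extrapolating the linear portion to zero rate gives the active enzyme concentration.

Practice on wild type, and use one E-64 stock throughout, since its accuracy sets yours. Impaired mutants may react slowly, so confirm that 30 and 60 minutes give the same intercept, and raise both concentrations if the plot curves.

For enzymes that E-64 misses, use a matched irreversible inhibitor, such as Z-VAD-FMK for caspases. Calibrated cystatin, if it inhibits them tightly, is an alternative for papain-family mutants that react poorly with E-64 but still cleave substrate. A cathepsin B paralog with its catalytic cysteine restored may both resist E-64 and digest itself too quickly to titrate, in which case assay it right after brief activation and report rate per total protein. For mutants without measurable activity, report total protein and an upper limit on activity.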